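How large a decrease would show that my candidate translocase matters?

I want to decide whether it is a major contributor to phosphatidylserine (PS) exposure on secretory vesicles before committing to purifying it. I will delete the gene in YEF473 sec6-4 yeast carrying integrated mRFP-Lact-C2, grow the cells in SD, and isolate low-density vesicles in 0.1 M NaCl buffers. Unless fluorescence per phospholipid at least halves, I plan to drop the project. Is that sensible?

That rule could discard a protein responsible for all the exposure. With SD cultures, eliminating PS altogether by deleting CHO1 lowers this readout by only about a third. The other two-thirds remains without any PS to bind.

Changing medium helps most, as YPDA gives a four- to fivefold smaller background. Test viability after two hours at 37°C first. Some flippase mutants cope poorly: expect about half of Cdc50p-depleted sec6-4 lem3Δ crf1Δ cells to die in YPDA. Whatever the medium, run a matching cho1Δ preparation, with 1 mM ethanolamine as needed.

If you must stay in SD, also measure the parent expressing the binding-deficient Lact-C2-AAA, keeping supplements identical. Two low controls allow direct comparison. If they are similarly high, try subtracting the cho1Δ value, although the accuracy of doing so is unproven. It assumes equal backgrounds and a linear probe response, and it enlarges your error bars. If the controls disagree, report against both.

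Abandon the halving rule, and pursue the candidate if its deletion reproducibly moves the signal much of the way toward the PS-free control.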